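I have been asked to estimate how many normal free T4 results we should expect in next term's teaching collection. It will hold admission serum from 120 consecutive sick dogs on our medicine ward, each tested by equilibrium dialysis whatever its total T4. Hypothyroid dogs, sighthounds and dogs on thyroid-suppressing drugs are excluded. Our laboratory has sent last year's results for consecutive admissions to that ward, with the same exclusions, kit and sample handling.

My first thought is to multiply last year's proportion of normal results by 120. Does that proportion describe the dogs we will collect?

It would mislead me if we were selecting dogs with low total T4. Dogs with normal total T4 almost always have normal free T4, so they lift the overall figure. For the low group alone, I would need the laboratory's subgroup results, or else a range from about 40% to nearly all.

But we are taking dogs whatever their total T4, just as last year. The overall proportion is the one I need, and I can proceed as usual.

1. I will keep one admission result per dog, so that frequently tested patients do not count extra.
2. I will classify each against the laboratory's reference interval and divide the normal results by the number of dogs to get p.
3. I will attach an exact binomial interval to p and forecast 120 × p normal results, noting that the actual count will also vary by chance.
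4. I will multiply the lower reference limit by the assay's coefficient of variation near that limit, and flag smaller shortfalls as borderline.
5. I will keep the new samples to the same laboratory and kit, with one thaw at most, because changed measurement conditions can shift the proportion greatly.

Findings differ between laboratories for reasons nobody has established, so I will check the forecast against our first batch. I will also check that the new patients are about as ill as last year's, since free T4 tends to fall with severity.

The students will need a reminder that low free T4 during illness does not establish hypothyroidism. Dogs recovering from acute illness should be retested two to four weeks after discharge. My forecast remains 120 × p, with no adjustment.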